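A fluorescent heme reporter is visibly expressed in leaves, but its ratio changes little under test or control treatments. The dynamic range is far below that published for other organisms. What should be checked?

First check that your controls actually change heme inside the cells, and that the signal you measure is mostly reporter. The quickest way to divide the possibilities is to titrate fresh hemin, roughly 0.01 to 5 µM, into a cleared, desalted leaf extract. Include a heme-insensitive reporter variant if available, since hemin also absorbs light. A good specific response points to the first three causes below, while a poor one suggests the fourth or a sensor that remains loaded.

1. The treatments may not reach the sensor. Bathing leaf discs in hemin can leave even a cytosolic sensor flat, probably through poor uptake. Instead, raise heme with its precursor 5-aminolevulinic acid (ALA, 0.5 to 2 mM) and lower it with gabaculine (125 to 500 µM), each for 24 hours in darkness. Responses can differ between systems, so check that these move your ratio in opposite directions, using the cytosol, plastids or mitochondria, since nuclei respond little. If you need hemin, dissolve it fresh in dilute NaOH, dilute to 10 to 100 µM in buffer near pH 7.5, and try infiltrating it alongside vehicle and ALA controls, keeping leaves dark to limit photodamage.

2. Background may be compressing the ratio. Chlorophyll and damaged cells add signal that doesn't respond to heme. Image untransformed leaves at identical settings, subtract background from each channel before dividing, and keep red detection below about 640 nm. Check for saturated pixels and bleed-through too.

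3. The affinity may be wrong for the compartment. A full sensor cannot report an increase, and an empty one cannot report a decrease. Compare ALA feeding with depletion using gabaculine as above, or 0.5 to 1 mM succinylacetone for 24 to 48 hours. If only depletion works, try a weaker binder, such as M7A for HS1. A very tight sensor may stay full even then.

4. The protein may be cleaved or incompletely matured. Free fluorescent protein is bright but unresponsive, so check for a full-length band on an anti-GFP blot and confirm localization. Try imaging a day later for slow maturation, or change the linkers if it is cleaved.

Keep illumination before imaging consistent, especially for plastids, where light changes stromal pH and can alter fluorescence. If leaves remain unresponsive, establish the limits in protoplasts, where delivery may be easier. A smaller range than in yeast or mammalian cells is still usable if it reproducibly exceeds the variation between plants.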